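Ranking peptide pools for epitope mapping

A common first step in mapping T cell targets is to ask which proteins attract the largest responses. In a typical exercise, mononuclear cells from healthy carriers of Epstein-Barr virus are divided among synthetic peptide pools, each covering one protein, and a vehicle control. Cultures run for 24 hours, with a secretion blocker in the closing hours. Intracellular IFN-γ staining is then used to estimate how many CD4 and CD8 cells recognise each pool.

A cell that makes IFN-γ has not necessarily recognised a peptide. Given a full day, cytokine from the specific cells can induce IFN-γ in NK cells, γδ T cells and mucosal-associated invariant T (MAIT) cells, and this second wave may exceed the first. A pool is then credited with cells that have no epitope in it. The vehicle control cannot reveal the error, having no first wave, and CD69 marks both waves alike.

The preferred design therefore stops at about eight hours. Where longer culture is necessary, lineage must be settled before responses are counted. A live, single-cell CD3 gate eliminates NK cells. The analyst next excludes TCRγδ+ cells and MAIT cells, the latter recognised either by MR1/5-OP-RU tetramer or as Vα7.2+CD161-high. CD4 and CD8 gates follow, and for each:

Specific frequency = IFN-γ+ fraction of conventional cells with peptide − the same fraction with vehicle.

Direct evidence for this amplification comes from SARS-CoV-2 spike responses, and its strength with other recall antigens is uncertain. Before ranking pools, test a few donors at eight and 24 hours and identify which lineages contain the IFN-γ.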